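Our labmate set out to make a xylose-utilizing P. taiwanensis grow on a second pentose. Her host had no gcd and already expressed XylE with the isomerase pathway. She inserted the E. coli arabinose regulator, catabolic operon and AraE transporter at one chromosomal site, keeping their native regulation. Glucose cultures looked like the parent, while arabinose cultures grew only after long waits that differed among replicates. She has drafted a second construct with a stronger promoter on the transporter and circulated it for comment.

The usual response to poor growth on a new sugar is to increase uptake, but that assumes the cells have too little of something. Long, irregular waits can instead mean that an introduced part is harmful and only mutants grow well. In her background, araE is such a part, even in single copy with native regulation, and araCBAD works well without it. A stronger promoter would probably make matters worse. Healthy glucose cultures offer no reassurance, since the cassette is not induced there.

Her next construct should contain just araC, araBAD and the divergent promoter region between them. She should follow independent clones beside the original design on both sugars for up to a week, scoring lag apart from the slope of ln(OD).

Her late cultures are also useful. She should purify and retest colonies, then sequence fast isolates from different cultures. Recurrent disabling mutations identify a gene to remove, and a clean rebuild matching their lag and rate confirms it.

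Reports from other groups are mixed, which makes this direct check necessary. Weak, graded transporter expression is the fallback if the smaller cassette fails.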